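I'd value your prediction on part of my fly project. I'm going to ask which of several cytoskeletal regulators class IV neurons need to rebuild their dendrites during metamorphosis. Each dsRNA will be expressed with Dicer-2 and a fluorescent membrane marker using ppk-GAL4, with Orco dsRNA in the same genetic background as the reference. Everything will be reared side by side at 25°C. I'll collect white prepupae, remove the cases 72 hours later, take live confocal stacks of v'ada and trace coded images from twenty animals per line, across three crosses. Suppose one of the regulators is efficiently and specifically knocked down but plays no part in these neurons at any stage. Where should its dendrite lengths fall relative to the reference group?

The reference here expresses a dsRNA of its own, so the prediction depends on Orco knockdown being neutral. If it shortened dendrites, an irrelevant regulator would appear to increase growth, and if it lengthened them, that regulator would appear to be required. Is there a route to either? Orco is the odorant receptor co-receptor, working in olfactory sensory neurons, and it has no established role in class IV neurons. With ppk-GAL4 driving the hairpin, there should be essentially nothing relevant for it to silence. An off-target effect would require a chance sequence match to a gene that limits regrowth, and nothing here suggests one.

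What about the burden of expressing a hairpin and extra Dicer-2? Both groups carry that, along with the same driver and marker, so it cancels in the comparison. That is the advantage of using an irrelevant dsRNA as the reference. Background and temperature are matched too, and collecting white prepupae puts the animals at closely matched ages while the arbors are growing.

I would expect the regulator's dendrite lengths to fall on top of the Orco distribution, with a ratio of means close to one. Individual neurons will vary, and the three crosses will differ a little, but there should be no consistent shift in either direction. With twenty animals per line traced blind, that line should read as having no regrowth phenotype.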